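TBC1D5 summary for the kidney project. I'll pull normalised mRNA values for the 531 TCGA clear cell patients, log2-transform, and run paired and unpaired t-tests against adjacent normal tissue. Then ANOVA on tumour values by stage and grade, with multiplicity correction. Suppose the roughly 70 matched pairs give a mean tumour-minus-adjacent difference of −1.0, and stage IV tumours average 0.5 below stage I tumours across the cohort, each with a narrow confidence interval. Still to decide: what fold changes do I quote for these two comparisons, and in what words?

Let's start with the scale. A mean difference in log2 values converts to a ratio of geometric means, so we raise two to that difference. That gives us 0.50 for −1.0 and about 0.71 for −0.5.

A tumour-versus-normal comparison works most simply when the reference is stable, healthy tissue. Ours comes from a kidney bearing a cancer, so could its TBC1D5 shift with disease severity? It could, but to create the whole paired difference, adjacent expression would have to double while tumour expression stayed at the healthy level. Nothing here suggests such a large shift. Pairing controls for shared patient effects, and naming adjacent tissue as the comparator keeps our claim accurate. The stage comparison uses only tumour values, so that baseline never enters it.

We also know that bulk measurements were not made on identical cell mixtures, since tumours and kidney differ in epithelial, immune and vascular content. That could contribute to either difference, which limits claims about regulation within cancer cells, but it leaves the tissue-level ratios intact.

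So we quote both directly: “In approximately 70 matched pairs, geometric mean TBC1D5 mRNA in tumours was 0.50 times that in adjacent non-tumour kidney, or 50% lower. Across the cohort, geometric mean expression in stage IV tumours was 0.71 times that in stage I tumours, or about 29% lower.” These are twofold and roughly 1.4-fold reductions. We convert each confidence limit the same way and describe the stage result as an association across patients.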